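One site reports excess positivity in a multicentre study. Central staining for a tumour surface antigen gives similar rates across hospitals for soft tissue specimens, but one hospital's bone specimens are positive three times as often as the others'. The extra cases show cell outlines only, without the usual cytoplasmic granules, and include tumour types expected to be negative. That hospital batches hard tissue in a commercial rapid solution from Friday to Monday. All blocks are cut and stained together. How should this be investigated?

Treat this as probable false positivity from decalcification. Rapid solutions often contain hydrochloric acid, and a weekend is a long exposure. With the DLL3 antibody SP347, a day or two in formic/HCl can give negative cells false outlines while weakening true granular staining, though other antibodies need their own check. The altered pattern and unexpected tumour types argue against real expression, while shared staining and normal soft tissue rates point to that site's bone handling.

1. Flag its bone results as provisional, hold the cases with outlines only as indeterminate, and check whether any determined eligibility or treatment.
2. Obtain the product's composition and each specimen's fixation and decalcification times from all sites. See whether positivity tracks exposure, and whether Friday specimens were adequately fixed.
3. Have the slides reread blind to site, recording membrane and granular staining separately, along with any staining of normal cells.
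4. Stain undecalcified tumour from the same patients, ideally the same lesion, which is the quickest useful check.
5. Split several fixed negative, low and higher expressing tumours between no decalcification, EDTA, and that solution for about 6, 24 and 72 hours. Stain them together. Outlines appearing in acid treated negatives would establish the artefact.
6. Include negative reagent controls to separate detection background from binding by the primary, and try a second clone. RNA methods are unreliable after strong acid.

If confirmed, keep affected specimens indeterminate rather than negative, since acid may also destroy true signal. Retest blocks spared the acid and report the analysis with and without those cases. For future specimens, require a soft tissue block or EDTA validated for this antibody, with weekend holding in formalin.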